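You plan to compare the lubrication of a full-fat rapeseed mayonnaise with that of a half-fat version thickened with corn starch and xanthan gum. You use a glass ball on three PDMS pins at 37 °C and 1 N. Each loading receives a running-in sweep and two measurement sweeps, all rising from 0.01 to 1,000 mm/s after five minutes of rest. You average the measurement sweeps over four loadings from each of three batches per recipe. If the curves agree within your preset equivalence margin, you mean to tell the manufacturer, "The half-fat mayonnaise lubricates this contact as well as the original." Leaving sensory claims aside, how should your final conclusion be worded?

Start with what goes into the cup. The original is a tightly packed mass of oil droplets, while the half-fat version owes much of its body to swollen starch and xanthan. Five minutes at 37 °C lets each warm and relax after loading. There is no saliva to digest the starch, but that does not matter for a claim confined to glass on PDMS.

Next comes the running-in sweep, which conditions the sample as well as the pins. By its end, the mayonnaise has been dragged through a loaded contact at up to a metre per second. Droplets may merge and coat the PDMS with oil, starch granules may break, and some material may be pushed aside. The only sweep that began with fresh mayonnaise is then left out of the average.

Would resting undo those changes? Xanthan can recover much of its structure, but merged droplets do not divide again, and an oil film can stay on the pins. Both measurement sweeps therefore inherit that history, even at their lowest speeds. Half the fat is still ample to coat such a small contact, so two recipes that differ when fresh could give matching curves afterward. We do not know that this happens, but the averaged curves cannot exclude it.

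The remaining steps are sound. Four loadings reduce handling noise, and three batches provide real replication, with the batch as the unit of comparison. A preset margin is the right test when the confidence interval for the difference lies within it. More repeats would not broaden the claim, because each has the same shear history.

Write: "After one running-in sweep to 1,000 mm/s, the half-fat and original mayonnaises gave equivalent friction, within our preset margin, in a glass-on-PDMS contact at 37 °C and 1 N over rising sweeps from 0.01 to 1,000 mm/s. Equivalence of freshly applied samples was not assessed." You can be confident in that wording, which allows for the risk that running-in erases an initial difference.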